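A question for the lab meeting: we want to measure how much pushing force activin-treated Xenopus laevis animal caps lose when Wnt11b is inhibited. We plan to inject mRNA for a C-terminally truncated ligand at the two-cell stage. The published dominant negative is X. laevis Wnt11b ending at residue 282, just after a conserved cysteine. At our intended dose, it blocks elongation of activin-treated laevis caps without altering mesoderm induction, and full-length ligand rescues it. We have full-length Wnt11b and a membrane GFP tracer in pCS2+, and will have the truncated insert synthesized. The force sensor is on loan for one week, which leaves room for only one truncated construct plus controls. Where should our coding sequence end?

The published construct ends at residue 282, and it has been characterised in our species, in activin-treated caps, at our intended dose. With one construct and one week, I would need a concrete reason to build anything different.

The sensor will register how hard tissue presses against it, whatever the cause. Force could fall because convergent extension fails, but also because the caps never became mesoderm or were sickened by injected RNA. Unchanged mesoderm induction answers the first concern, and rescue by full-length ligand argues strongly against the second. Swelling or rounding during healing could push on the probe and conceal part of the loss, but matched control caps should share those effects, and moving the stop codon wouldn't remove them.

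Ending just after a cysteine makes me pause, because truncation can leave a disulfide partner missing and encourage misfolding or abnormal pairing. Yet any such behaviour already belongs to the protein that works, and might even contribute to inhibition. Trimming that cysteine or extending to a tidier domain boundary would create an untested reagent. A small force change would then be ambiguous between a weak inhibitor and a small contribution from Wnt11b.

The truncated ligand might also interfere with related Wnts. That limits how exclusively I can attribute the effect, but I have no basis for expecting another endpoint to be more selective. Numbering should transfer directly because we are using the same protein from the same species, and our separate membrane GFP means we need no fusion tag.

I would end the coding sequence at residue 282, keeping the native signal peptide and placing a stop codon immediately afterwards, in pCS2+. My one precaution is to confirm that our new mRNA blocks cap elongation before the sensor arrives. I'm very confident this is the right endpoint, although how much force the caps lose remains for the measurement to tell us.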